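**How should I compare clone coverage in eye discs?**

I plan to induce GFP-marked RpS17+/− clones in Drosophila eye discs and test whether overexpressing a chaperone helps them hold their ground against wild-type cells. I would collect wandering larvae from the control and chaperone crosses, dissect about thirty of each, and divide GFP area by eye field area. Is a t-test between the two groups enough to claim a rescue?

**Best answer**

The usual practice is to pool whichever larvae come to hand, which lets an uneven sex ratio pass for a genotype effect. In the wing pouch, Minute cells cover less area in males, so a female-rich group can look rescued. That holds for RpS3 and RpL27A, while RpS17 in the eye could show a gap in either direction, or none.

Take about 15 males and 15 females per genotype from one heat-shock batch, drawing both sexes from the same vial. Compare coverage between the sexes within each genotype, then compare chaperone with control within each sex. Give every later batch its own same-sex controls, because coverage shifts between batches. Score cleaved Dcp-1 at clone borders too, since death can fall without coverage rising.

If your data support it, you can safely write "the chaperone increased coverage in both sexes" or "coverage was lower in males". Writing "competition is stronger in males" would go too far, as such a gap might be intrinsic to the Minute cells.

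Sex the larvae at collection and, if the sexes differ, start by analysing them separately.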